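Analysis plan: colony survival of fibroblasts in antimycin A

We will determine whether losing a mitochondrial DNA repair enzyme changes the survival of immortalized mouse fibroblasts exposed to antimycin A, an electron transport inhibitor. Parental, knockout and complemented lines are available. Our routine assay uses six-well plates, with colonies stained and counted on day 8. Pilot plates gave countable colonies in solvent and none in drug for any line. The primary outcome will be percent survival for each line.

Treated plates will be incubated longer, with the drug left on. A colony is counted only if its founder both survives and divides enough times, so slow survivors may look dead on day 8. We will not substitute a short pulse, which would measure recovery after washout.

1. We will seed equal numbers of cells and let them attach without drug.
2. We will add several concentrations of antimycin A, including the pilot dose, or matched solvent. Exposure will continue until fixation.
3. Scoring plates will remain undisturbed. From day 8, we will inspect spare treated plates at high magnification. Small clusters of healthy cells will indicate that more time is needed.
4. One treated set will be fixed on day 8 to detect fast growth in drug.
5. Solvent controls, on separate plates, will be fixed before their colonies merge.
6. Once clusters on the spares become countable colonies, the main treated plates for all lines will be fixed together.
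7. After methanol fixation and crystal violet staining, we will count under a stereomicroscope, including small colonies. For each line, percent survival will be 100 × treated colonies / solvent colonies. Both fixation times will be reported.

Plentiful early colonies will suggest resistance, whereas colonies that appear only late will suggest tolerance. Survivors from an unfixed well will be retested. High survival with the same delay would argue for tolerance across the population and against selection of rare mutants. Unrelated drugs will be tested over the same extended period to assess specificity. Complementation may give only partial rescue because earlier mitochondrial DNA damage can persist.

The evidence for this approach is narrow and comes from Toxoplasma, so our spare plates will establish whether it applies and when to stop. Late colonies will not distinguish slow division from quiescence followed by regrowth as the drug decays.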